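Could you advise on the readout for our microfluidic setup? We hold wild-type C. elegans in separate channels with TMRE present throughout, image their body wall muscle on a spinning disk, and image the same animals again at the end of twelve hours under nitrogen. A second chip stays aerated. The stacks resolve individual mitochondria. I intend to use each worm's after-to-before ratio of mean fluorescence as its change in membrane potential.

That ratio could miss depolarization, because hypoxia creates mitochondrial protein aggregates that TMRE also stains, even in wild type. Pairing cannot cancel a signal that appears mainly in the second image.

Subtract background and outline mitochondria generously in single slices. Detect compact, locally bright spots with identical settings at both times, enlarge them by one optical resolution width, and remove them. Form each worm's ratio from the medians of the remaining pixels, then compare it with the aerated chip. Report spot counts and excluded area separately. This correction needs validation, so confirm that FCCP collapses the retained signal.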